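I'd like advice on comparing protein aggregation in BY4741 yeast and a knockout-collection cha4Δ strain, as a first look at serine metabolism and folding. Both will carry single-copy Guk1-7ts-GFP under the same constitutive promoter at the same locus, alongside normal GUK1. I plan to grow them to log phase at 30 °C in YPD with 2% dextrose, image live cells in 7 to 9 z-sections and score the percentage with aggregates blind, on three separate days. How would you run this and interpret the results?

The medium and mounting both do more than hold the cells. YPD fluoresces in the GFP channel, but washing into water or buffer removes glucose, which can itself induce protein foci. Hard pelleting, long waits under a coverslip and warming also stress cells carrying a temperature-sensitive protein. These effects should be small with a gentle spin, resuspension in synthetic complete medium containing 2% glucose, and imaging within minutes at 30 °C. A short z-stack causes little light damage, and the GFP tag is common to both strains.

Higher reporter concentration could also increase aggregation. However, copy number, locus and promoter are matched, and Cha4 mainly regulates serine and threonine catabolism, so a large synthesis difference is unlikely. Total cellular fluorescence provides a check, bearing in mind that poorer clearance could also raise it.

The comparison can run as planned, at matched density and exposure, with about 200 cells per strain per day and the strain order alternated. YPD supplies serine, so Cha4 has a relevant job under these conditions. A consistently higher percentage in cha4Δ would indicate poorer folding or clearance of this reporter, while no difference would apply only to these conditions. Restoring CHA4 and measuring intracellular serine would then test the link to metabolism.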